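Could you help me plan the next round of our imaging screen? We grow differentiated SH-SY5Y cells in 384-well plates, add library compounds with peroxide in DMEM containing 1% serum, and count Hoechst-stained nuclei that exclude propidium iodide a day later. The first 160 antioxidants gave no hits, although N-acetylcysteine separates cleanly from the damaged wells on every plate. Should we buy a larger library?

Your counts reflect how cells respond to compound and peroxide in one particular medium. DMEM with 1% serum can mask protection that Neurobasal reveals even with simultaneous dosing, and a microscope cannot count survivors that are not there. Because N-acetylcysteine rescues in both, clean control separation leaves this possibility open.

Rescreen before buying. The day before dosing, exchange into phenol red-free Neurobasal-A with 0.4% antioxidant-free B27, antibiotics and no serum. Keep a DMEM set if you can afford it. Establish compound toxicity and peroxide curves separately, including equally injurious doses. Dispense tight concentration series with peroxide for 24 hours, and put 5 µM carnosic acid beside 1 mM N-acetylcysteine as a medium-sensitive control.

Score live counts within each medium as 100 × (compound with peroxide − peroxide alone) / (vehicle − peroxide alone), with confidence intervals and a compound-by-medium interaction test. Confirm by WST-1 and LDH with cell-free controls.

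The evidence covers just one responsive compound in one laboratory, so pilot carnosic acid on your imager first. If it fails in Neurobasal, check the stock and injury severity.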